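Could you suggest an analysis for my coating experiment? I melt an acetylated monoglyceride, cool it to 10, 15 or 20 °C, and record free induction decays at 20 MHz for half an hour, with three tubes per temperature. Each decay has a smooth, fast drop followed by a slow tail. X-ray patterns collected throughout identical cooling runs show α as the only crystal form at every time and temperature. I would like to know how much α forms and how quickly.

An ordinary fit with one term per phase will do here.

That kind of fit becomes misleading when β or β′ crystals are present. A single damped sinc describes them imperfectly, so the α Gaussian can collect their leftover signal. Separating the forms then calls for added CPMG echoes and range-restricted distributions. Your diffraction shows only α throughout, so there is no β/β′ signal for the Gaussian to collect.

1. Fit each decay with S·exp[−½(t/T)²] + L·exp(−t/TL), keeping all parameters positive. Leave out the sinc, since it would represent a phase you do not have.
2. Calculate the α fraction as S/(S + L), using the amplitudes at time zero.
3. Inspect the residuals for systematic structure, as you would with any fit.
4. Plot the fraction against holding time for each tube. Report the plateau and the time taken to reach half of it, with the mean and standard deviation at each temperature.

If you later extend the storage time or change the formulation, repeat the diffraction before reusing this model.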